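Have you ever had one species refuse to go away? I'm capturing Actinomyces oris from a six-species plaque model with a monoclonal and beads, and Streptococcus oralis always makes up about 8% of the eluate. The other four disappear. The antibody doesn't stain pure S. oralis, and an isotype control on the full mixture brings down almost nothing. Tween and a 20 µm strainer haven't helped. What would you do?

This looks like coaggregation. The type 2 fimbriae of A. oris bind receptor polysaccharides on many S. oralis strains, so the streptococci ride down on correctly captured cells. That fits your clean isotype control, and neither Tween nor a strainer would separate them.

I'd add lactose, which competes for that binding. Incubate the sample in 100 mM lactose for 10 to 15 minutes, vortex well, and keep lactose in the capture buffer and every wash. Work cold, since both species can metabolise it. Adding 2 mM EDTA may help if your antibody tolerates it.

For a quick check, mix dense pure suspensions of the two species. Clumps that form within minutes and disperse with lactose give you your answer. Then compare captures with and without it.

If some persist, they may be held by other protein adhesins or in biofilm matrix. For adhesins, wash in serum-free buffer after bead binding, then incubate in 0.25% trypsin-EDTA for 15 minutes at 37°C before separation. This can release attached cells while preserving capture, but may not suit your pair or antigen, so compare purity and recovery with an untreated half. Shorten the digestion if recovery drops.

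For matrix, try two or three 10-second pulses of gentle sonication on ice, checking viability, and DNase I with magnesium before any EDTA. Dextranase is worth adding if you grow the model with sucrose. Follow with a second round of capture.

Should that fail, stain S. oralis grown in the mixture to check for acquired Actinomyces antigen, then deplete it with an antistreptococcal antibody or sort it out. Disperse eluates identically before plating, because breaking streptococcal chains raises colony counts and can hide an improvement.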